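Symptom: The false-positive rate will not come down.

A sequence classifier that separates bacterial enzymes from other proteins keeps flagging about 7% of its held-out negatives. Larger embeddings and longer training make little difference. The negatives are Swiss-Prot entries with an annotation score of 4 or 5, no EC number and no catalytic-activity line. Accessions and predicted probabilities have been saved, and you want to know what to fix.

Possible cause: Some negatives are enzymes. The score reflects the amount of annotation, and catalysis may appear only in fields your filter ignored. Correct calls on these proteins count as errors.

Check: Retrieve current names, families, EC numbers, reactions, Gene Ontology (GO) terms, qualifiers and cautions for every negative. With predictions hidden, screen for inhibitors, pseudoenzymes and noncatalytic subunits, then assign grades:

- An enzyme has an explicit EC, reaction or catalytic GO annotation.
- A likely enzyme has only name, family or tentative evidence.
- A nonenzyme has a recognized noncatalytic role and no catalytic evidence.
- An uncertain protein has insufficient or conflicting evidence.

Tabulate each grade's size, mean probability and fraction flagged. Enrichment in the first two grades points toward label errors, although annotations inferred from homology can share the model's mistakes. Calls on nonenzymes are probably the errors to fix.

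Reporting: Describe the 7% as positive calls among proteins lacking enzyme annotation. Add the rate for supported nonenzymes, with and without the uncertain group.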